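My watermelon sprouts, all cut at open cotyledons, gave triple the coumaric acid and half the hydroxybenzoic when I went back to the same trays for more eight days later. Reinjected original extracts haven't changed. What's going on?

You have probably sampled two different populations. The first cut took the fast germinators, and those reaching open cotyledons eight days later were the slow ones. They look the same, but may come from less vigorous or harder-coated seed and have spent eight more days in the tray. Either can shift phenolic composition. If some had already opened and simply stood there, they were also older, and more coumaric acid would fit with cell wall development.

The next candidate is a change in the trays, since thinning lets in more light, moisture drifts and cut stumps can go mouldy. Last comes sample preparation. Your reinjection clears the instrument, but not differences in drying, hydrolysis or stray seed coats.

Check preparation first because it is quickest: extract retained material from both harvests side by side. If the gap persists, sow four fresh trays, record emergence, and cut daily as cotyledons open, keeping early and late sprouts separate. Sow a second set eight days later, so its fast sprouts are ready alongside the first set's slow ones. If those fast sprouts match your original profile, you can rule out changing room conditions.

Report the harvests separately. In future, count, weigh and analyse each tray's early and late cohorts separately, using stated harvest windows and excluding overgrown sprouts. Compare any treatments within cohorts, with tray as a random effect. Pooling can blur a response confined to one cohort, or create an apparent one when a treatment just delays germination. For a whole-tray value, weight the cohorts by dry mass. When you need more material, sow extra trays instead of topping up from a later cut.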